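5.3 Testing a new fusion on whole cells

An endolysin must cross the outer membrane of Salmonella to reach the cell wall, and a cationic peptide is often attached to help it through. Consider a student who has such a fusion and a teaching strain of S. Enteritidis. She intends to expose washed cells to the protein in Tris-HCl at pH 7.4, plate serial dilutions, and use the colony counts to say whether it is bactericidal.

Reproducible killing in that buffer would answer her question. A negative result would not, because a fusion can leave *Salmonella* unharmed for 12 hours in 20 mM Tris-HCl at pH 7.4 and still kill in HEPES at the same pH, or in Tris at pH 8.0. This behaviour is known from a single fusion and a single strain, and its mechanism is unsettled.

She should therefore cross two buffers with two pH values: Tris-HCl and HEPES, both 20 mM, at 7.4 and 8.0. Each receives washed cells at about 10⁶ CFU/mL and the same enzyme dose, say 20 µM, with minimal added salt. A companion tube for each receives an equal volume of storage buffer alone. She incubates at 37°C and samples at 0, 3, 6 and 12 hours, since one early sample can miss slow killing.

The log reduction is log10(control CFU/treated CFU), counted only where the control remains viable. A reduction in any condition, confirmed with independent cultures, earns the protein a test in its intended formulation. Otherwise she drops it and lists the conditions tested.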